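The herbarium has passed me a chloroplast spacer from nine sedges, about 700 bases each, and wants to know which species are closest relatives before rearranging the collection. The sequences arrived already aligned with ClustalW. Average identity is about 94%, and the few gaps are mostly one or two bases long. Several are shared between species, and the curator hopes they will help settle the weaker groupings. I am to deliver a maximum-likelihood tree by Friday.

My first impulse is to model insertions and deletions column by column. On a correct alignment, that would probably help. But the model takes every residue in a column to be homologous and permits at most one insertion there. ClustalW squeezes unrelated residues into shared columns, forcing the model to invent histories for them. Even at 94% identity, this can cost the entire topological gain and leave it a few percent behind treating gaps as missing. Identity and gap content hardly move when this happens, so the tidy appearance proves nothing.

The curator wants groupings, so gaps as missing is my default. I would expect an exception only with very scarce substitutions and equally common gaps, around 2% each. Here is how I will check.

1. I will tabulate gap lengths. The model counts one long gap as many events, so mostly three-base gaps can nearly cancel its gain, and a long tail can reverse it. Both also hurt branch estimates.
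2. I will simulate sedge-like families on known trees, keeping the true alignments.
3. I will strip the gaps and realign with the herbarium's settings. This step matters most, since true alignments flatter the model. I will tune the simulation until identity and gap content match ours after realignment.
4. I will run both treatments on both versions and record how often each recovers the correct topology.
5. From those rates I will compute 100 × (indel − missing) / max(indel, missing), bootstrap over simulated trees for an interval, and choose by the realigned result.

If she later wants relative branch lengths, I will decide afresh, because the indel model can keep its lead there.

These expectations rest on small simulated trees, one aligner and one single-residue model. An edge of a few percent cannot tell me that this particular sedge tree is right.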